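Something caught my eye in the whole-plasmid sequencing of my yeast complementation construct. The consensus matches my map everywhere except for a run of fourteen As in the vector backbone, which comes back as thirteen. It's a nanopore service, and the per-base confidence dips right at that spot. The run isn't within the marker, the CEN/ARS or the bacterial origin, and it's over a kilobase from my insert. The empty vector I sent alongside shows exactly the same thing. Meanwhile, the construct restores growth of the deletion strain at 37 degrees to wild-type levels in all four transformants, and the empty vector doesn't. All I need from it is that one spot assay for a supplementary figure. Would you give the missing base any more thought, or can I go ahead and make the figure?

Go ahead and make the figure. Nanopore sequencing often miscounts long runs of a single base, and thirteen As for fourteen, with a dip in confidence, is a typical example.

Even if the base really is missing, it lies outside the elements you depend on and is shared by the empty vector, so it can't explain the difference in growth. Rescue in all four transformants, with none from the vector, is the result you need, and there's no reason to resequence or reclone.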